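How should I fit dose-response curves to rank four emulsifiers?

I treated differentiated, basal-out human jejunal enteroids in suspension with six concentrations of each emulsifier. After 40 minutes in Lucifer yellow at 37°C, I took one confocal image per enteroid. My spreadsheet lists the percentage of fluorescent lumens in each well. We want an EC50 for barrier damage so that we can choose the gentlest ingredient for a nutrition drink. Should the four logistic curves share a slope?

Fluorescent lumens arise in two ways. Dye can seep between cells until it matches the bath, or cells can pump it inward. In differentiated basal-out enteroids, apical efflux, probably through BCRP, can brighten a healthy lumen in about half an hour. Damage lets that concentrated dye escape. Your percentages could therefore rank the emulsifiers backward, whatever slope you fit.

Single images cannot show whether dye is being held, so collect a new response variable:

1. Verify orientation by actin or ZO-1 staining. Keep a separate count of small, round, thin-walled enteroids, which may lack mature barriers.
2. Load with 100 µM Lucifer yellow at 37°C. Begin with 30 minutes and adjust to the plateau in a pilot.
3. Follow roughly 40 enteroids per condition for 90 minutes in medium containing calcium. Compute R = lumen intensity/adjacent bath intensity, then retention = R(t)/R(0), counting from the end of loading.
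4. Add EDTA in excess of the divalent cations and image after 30 minutes. R should drop sharply toward one.
5. Pick a retention cutoff separating untreated from EDTA-treated controls. An intact enteroid loads, retains and then releases. Report those that never load as ambiguous at each dose, since either leakage or weak pumping could be responsible.
6. In parallel wells, wash out the bath dye and follow background-subtracted luminal signal relative to its initial value. This exposes modest leaks that pumping conceals.
7. Load another sample with the BCRP inhibitor Ko143 to test the mechanism, particularly as emulsifiers may alter transport.

Then fit the fraction of loaded enteroids failing retention against concentration, and test whether a shared slope is justified. Distrust any EC50 that depends on doses where few enteroids load.

Support for this behavior is narrow, BCRP's role is inferred, and labs report mixed findings. Confirm loading and release in your untreated cultures before repeating the whole series.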